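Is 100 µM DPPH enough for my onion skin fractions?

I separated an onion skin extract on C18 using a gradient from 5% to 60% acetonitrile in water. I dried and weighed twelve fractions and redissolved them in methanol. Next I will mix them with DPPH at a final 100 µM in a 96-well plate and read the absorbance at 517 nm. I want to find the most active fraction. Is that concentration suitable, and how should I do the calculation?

Yes, it is suitable. Much higher concentrations are needed when a mixture containing DPPH is injected into a water-rich reversed-phase gradient, because the separation itself reduces some of the radical. Only the onion extract went through your column. Your DPPH stays in the wells, where the usual 50–200 µM is appropriate, so you can run an ordinary plate assay.

1. Prepare fresh 200 µM DPPH in methanol and protect it from light.
2. Bring the fractions to the same mass concentration, then make a twofold dilution series of each in methanol. Do the same for a positive control such as Trolox.
3. Combine 100 µL of each dilution with 100 µL of DPPH in triplicate. This gives your final 100 µM.
4. Make control wells from 100 µL of methanol and 100 µL of DPPH. Include wells containing 200 µL of methanol as their blank.
5. Make a sample blank for each dilution, with methanol replacing the DPPH. This matters because onion skin pigments can absorb at the reading wavelength.
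6. Seal the plate to limit evaporation and leave it in the dark at room temperature for a fixed time, commonly 30 minutes. Use the same time throughout, since antioxidants react at different speeds.
7. Read at 517 nm and subtract the matching blanks. Check that the controls agree with each other and lie within the reader's linear range.
8. Using the corrected absorbances, calculate percent inhibition as 100 × (control − sample)/control.
9. Plot inhibition against the logarithm of the final fraction concentration and estimate the concentration giving 50% inhibition. Extend the dilutions if you lack points on either side.

The fraction with the lowest IC50 is the most active per unit mass. Report the DPPH concentration and incubation time with your values, since IC50 depends on both.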